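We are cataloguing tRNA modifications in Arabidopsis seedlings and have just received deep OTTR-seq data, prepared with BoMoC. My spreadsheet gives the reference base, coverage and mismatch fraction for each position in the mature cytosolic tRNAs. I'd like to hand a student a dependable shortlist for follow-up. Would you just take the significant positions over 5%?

I would start higher for G and C. In archaeal libraries made this way, their background often tops 5% and survives even base-specific significance testing.

Test each position against the upper quartile of rates for its reference base. Among those with adjusted p < 0.05, shortlist G/C sites over 10% and A/U sites over 5%. Save the other significant sites as moderate-confidence leads.

Those numbers need recalibrating for plants. Plot log-scale rates by base, marking known Arabidopsis modifications, and move a cutoff upward wherever substantial background crosses it.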